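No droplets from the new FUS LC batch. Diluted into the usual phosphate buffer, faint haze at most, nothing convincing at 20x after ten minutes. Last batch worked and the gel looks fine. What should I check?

My first bet is that you're just below the concentration needed for droplets, which a normal-looking gel wouldn't reveal. Put the diluted sample on ice for five to ten minutes, since FUS LC condenses more readily in the cold. If it clouds and then clears on warming, the protein works and you probably just need more of it.

Spin the stock hard and remeasure A280 on the supernatant against its own buffer. The extinction coefficient is about 36,000 per molar per centimetre for untagged residues 1 to 163. A pellet or a big drop after spinning means you've lost protein to aggregation. Then try 50, 100, 200 and 300 µM with 150 mM NaCl, alongside the old batch if any remains.

Next, check what comes in with the stock. A weaker stock means more carryover at the same final protein concentration. Urea or guanidine suppresses droplets, and CAPS at pH 11 can overwhelm dilute phosphate. Calculate the final denaturant and measure the pH of a mock dilution, then concentrate the stock or strengthen the buffer as needed. If the old batch fails too, remake the buffer.

If those match, look at the prep itself. An A260/A280 much above 0.7 suggests nucleic acid, which inflates your concentration reading and calls for nuclease treatment and repurification. If you cleave off a solubility tag, confirm that went to completion, and get an intact mass if nothing else explains it. The fallback is to dissolve the protein in 6 M guanidine, spin it and exchange it into fresh storage buffer.

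When you look again, focus on the coverslip at 40x or higher with phase contrast or DIC after twenty minutes. That haze may be droplets too small to see at 20x.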